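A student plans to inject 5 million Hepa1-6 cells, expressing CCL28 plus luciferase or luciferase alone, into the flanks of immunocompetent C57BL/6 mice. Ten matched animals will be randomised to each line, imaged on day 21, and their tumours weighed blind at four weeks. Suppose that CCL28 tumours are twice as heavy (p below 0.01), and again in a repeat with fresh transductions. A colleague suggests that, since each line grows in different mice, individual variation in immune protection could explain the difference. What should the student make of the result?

Mice do differ in how well they control Hepa1-6 tumours, which are immunogenic in C57BL/6 hosts and sometimes regress. The question is whether that variation could produce a consistent twofold difference between groups.

For it to do so, the better-protected mice would have to fall mainly in the luciferase-only group. Random allocation means that this can happen only by chance, and chance is what the statistical test assesses. Individual differences in immunity are already part of the spread in tumour weights within each group. A p value below 0.01 says that a gap this large would be unusual given that spread if the lines behaved alike. Obtaining it again in a new set of randomised animals makes unlucky allocation a very poor explanation.

The rest of the design supports the comparison. Both lines carry luciferase, so they share that foreign antigen. Blind weighing guards against measurement bias, and fresh transductions make a peculiarity of one cell preparation unlikely. If CCL28 itself alters the immune response, for example by recruiting suppressive cells, that would be a mechanism of its effect, although tumour weights alone do not identify the mechanism.

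The colleague's suggestion therefore does not undermine the result. The student should conclude that CCL28 expression increases Hepa1-6 tumour growth in these mice, roughly doubling tumour weight at four weeks.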